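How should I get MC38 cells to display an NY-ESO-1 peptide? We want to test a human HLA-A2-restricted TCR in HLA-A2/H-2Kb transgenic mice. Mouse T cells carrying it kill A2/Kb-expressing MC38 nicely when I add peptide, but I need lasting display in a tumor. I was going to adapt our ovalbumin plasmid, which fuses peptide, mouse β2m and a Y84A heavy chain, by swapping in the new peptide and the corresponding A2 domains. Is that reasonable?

I would change the design first. An A2/Kb single-chain trimer containing mouse β2m and Y84A can produce no response whatsoever, even from T cells that kill pulsed targets. Switching to the Y84C disulfide trap can fail just as completely.

Use human β2m despite the mouse host, leave tyrosine 84 alone, and introduce H74L, counting from the mature heavy chain. The order is human β2m leader, your epitope, 15 glycine-serine residues with no cysteine, mature human β2m, 20 glycine-serine residues, and the membrane-anchored chimera. Make an irrelevant-peptide version too.

Stain for human β2m, then test killing and cytokine release on both lines, including neat supernatant and your pulsed targets. Add a barely binding TCR to see whether high antigen density is flattering weak recognition. Before treating mice, confirm that the line grows like its parent.

This recipe rests on one epitope and one TCR family, and the contributions of the three choices have not been separated. If your peptide is not recognized, vary β2m species and groove residues independently, and select by specific T-cell response.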